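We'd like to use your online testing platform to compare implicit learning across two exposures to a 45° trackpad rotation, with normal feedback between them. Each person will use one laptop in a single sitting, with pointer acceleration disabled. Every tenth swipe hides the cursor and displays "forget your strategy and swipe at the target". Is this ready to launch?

Hardware variation is the usual objection online, but each person is compared with themselves on one machine. What concerns us is the unverified zero: one process has to stop completely for you to read another. Incomplete shutdown can look harmless in one setting and loom large in another. A mouse gene switch, for example, can seem tight in the oviduct yet fire uninduced in the thymus, where multiplication of the altered cells magnifies the leak.

Your message might similarly seem adequate early in the first exposure, when there is little strategy to forget. Early in the second, there is plenty. Some probably persists on laboratory reaching probes, and if swipes behave alike, you could report implicit improvement despite unchanged or reduced adaptation.

Before launch, please add a version with the cursor clamped 15° off target and one standing instruction to ignore it. End each exposure with ten no-feedback cycles, and distrust any gain that only the original probes show. Since washout feedback can itself lower adaptation, also add first-exposure participants with matched normal-feedback practice as the reference for any decline.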